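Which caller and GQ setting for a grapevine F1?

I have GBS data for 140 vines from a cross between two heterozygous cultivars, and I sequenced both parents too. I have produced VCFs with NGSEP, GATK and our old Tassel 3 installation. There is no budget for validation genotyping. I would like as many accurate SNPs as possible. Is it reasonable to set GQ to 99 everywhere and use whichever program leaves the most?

That would reward the program that invents the most SNPs. A few false heterozygotes are enough to make a monomorphic site look variable, and Tassel 3 can pass many thousands of such sites even at GQ 99. Checking the segregating markers common to your VCFs won't reveal this, because the excess lies outside that set.

Let inheritance test each entire VCF instead.

First, drop unrelated vines, poorly sequenced vines, repeats and sites fixed for the alternative allele. Apply a GQ cutoff and keep sites with a call rate of about 80% or better.

Next, get two numbers per site from its n called vines: Ho = heterozygotes/n and MAF = minor allele copies/(2n). Sort on these, since either parent could be miscalled or missing.

- **Ho <0.2 is AA×AA.** Charge one error for each call with the minor allele. Expect the biggest differences between programs here.
- **Ho 0.2–0.8 with MAF ≤0.37 is AA×Aa.** Charge for minor-allele homozygotes and parents that don't fit.
- **Ho 0.2–0.8 with MAF >0.37 is Aa×Aa.** Charge for homozygous parents.
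- **Ho >0.8 is AA×aa.** Charge for homozygous progeny and heterozygous parents. An overcaller looks deceptively good here.

Rerun at several cutoffs, say 10, 20, 40, 60 and 99, as the scores aren't comparable across programs. Your useful yield is the number of AA×Aa and Aa×Aa calls. Draw one plot of AA×AA errors against yield, another of errors in those two mappable classes against yield, and a third of AA×aa errors against AA×aa calls. Choose by comparing errors at the same yield.

For a map, take sites with consistent parents and Ho of roughly 0.4–0.6, or wider if few vines remain. As sanity checks, look for Ho clusters near 0, 0.5 and 1, mappable MAF peaks near 0.25 and 0.5, and linkage groups corresponding to the 19 chromosomes. The class counts won't catch false heterozygotes in progeny at mappable sites.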